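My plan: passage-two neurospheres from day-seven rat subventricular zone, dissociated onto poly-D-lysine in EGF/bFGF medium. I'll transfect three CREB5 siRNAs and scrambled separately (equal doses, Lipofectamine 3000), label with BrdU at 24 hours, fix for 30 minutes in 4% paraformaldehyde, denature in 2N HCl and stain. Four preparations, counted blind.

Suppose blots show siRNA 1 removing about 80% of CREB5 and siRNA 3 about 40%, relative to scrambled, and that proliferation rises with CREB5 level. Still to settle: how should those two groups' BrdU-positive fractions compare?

The siRNA 1 group should have a lower BrdU-positive fraction than the siRNA 3 group, and both should fall below scrambled.

siRNA 1 leaves about 20% of control CREB5, whereas siRNA 3 leaves about 60%. Since proliferation rises with CREB5 level, fewer cells in the siRNA 1 wells should pass through S phase during labelling. This gives the order of the groups but not the size of the gaps. The relationship need not be linear, and EGF and bFGF will still be driving division, so a third as much CREB5 need not mean a third as much labelling.

Lipofectamine can stress primary neural progenitors and slow their cycling, which might look like a knockdown effect. To change the ranking, though, that stress would have to differ between groups. Here every group, including scrambled, gets the same reagent and siRNA dose, so any general drop in labelling should be shared. Fixation and acid denaturation are also common to all wells.

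For the comparison, I'll use the same BrdU pulse length throughout and express BrdU-positive nuclei as a fraction of all nuclei. Groups will be compared within each preparation, with the four preparations as the biological replicates. The expected order is scrambled highest, siRNA 3 intermediate and siRNA 1 lowest, with siRNA 2 placed according to its own measured knockdown.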